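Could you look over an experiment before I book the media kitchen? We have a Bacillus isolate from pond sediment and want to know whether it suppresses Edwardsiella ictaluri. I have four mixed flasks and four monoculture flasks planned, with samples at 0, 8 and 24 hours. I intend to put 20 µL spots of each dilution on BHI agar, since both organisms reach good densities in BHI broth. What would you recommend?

My main change would be to put catalase in all your counting plates. Unsupplemented BHI can give patches of E. ictaluri where you need discrete colonies, probably because peroxide stops isolated cells from growing. Most Bacillus isolates make catalase, so yours could rescue its neighbours and appear less suppressive than it is.

Ask the kitchen to hold the autoclaved agar at 45–50 °C, stir in fresh, filter-sterilized bovine liver catalase to 100 U/mL, and pour immediately. Keep the plates chilled and away from light.

Beforehand, spot a monoculture series on both supplemented and plain agar, as the benefit is known from just one strain. Plate the Bacillus alone too. If it spreads or resembles your target, you will need selection. Keep catalase in that medium and check its recovery against nonselective catalase plates, since two unsupplemented media could fail alike.

For the experiment, use one agar batch for all eight flasks. Incubate at 30 °C, reading overnight and again at 48 hours to check stability. Multiply the mean number of discrete colonies per spot by the dilution factor and divide by 0.02 mL.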